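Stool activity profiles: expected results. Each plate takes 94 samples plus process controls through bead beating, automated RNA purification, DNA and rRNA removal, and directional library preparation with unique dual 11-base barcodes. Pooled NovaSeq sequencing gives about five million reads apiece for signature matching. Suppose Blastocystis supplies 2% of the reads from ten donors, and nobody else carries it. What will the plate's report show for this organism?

The report will show Blastocystis in the ten carriers at about 2% of reads, or roughly 100,000 reads each. The other 84 samples and the negative controls should be reported as not detected.

With about a million Blastocystis reads in the pool, it is natural to wonder whether index hopping on the NovaSeq could make non-carriers look positive. Hopping typically affects roughly 0.1–2% of reads, which would matter if samples shared individual barcodes. Here each library has its own barcode at both ends, so a single hop produces an invalid pair and the read is discarded. Misassignment requires both barcodes to change to those of the same other sample. Even at 1% per end, a rough estimate is 100 double hops, of which only about one would form a valid pair across the whole plate. Eleven-base barcodes are also distinct enough that sequencing errors will almost never convert one pair into another.

An occasional stray read falls below any sensible detection threshold, leaving ten clearly separated positives.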